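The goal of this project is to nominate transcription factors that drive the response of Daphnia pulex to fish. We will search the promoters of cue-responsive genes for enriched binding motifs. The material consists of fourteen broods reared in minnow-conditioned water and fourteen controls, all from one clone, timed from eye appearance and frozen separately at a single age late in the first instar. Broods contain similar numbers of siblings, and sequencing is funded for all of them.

Motif enrichment will reflect whatever produced the gene list. Same-aged broods can separate into molt sub-stages with a larger expression effect than predator cue. Should exposed broods lag, a simple contrast would select co-regulated molt genes, and their promoters could point convincingly to the wrong regulators. Greater replication would not remove this bias. The list will therefore be built as follows.

1. Every brood with good RNA will receive its own library, since pooling conceals phase permanently. Sequencing them all allows for losses during matching.

2. Phase will be read from chitin synthase 1 (kkv) and neverland1 (nvd1), both low in postmolt, intermediate in transition, and high in premolt.

3. Marker levels will be displayed on a principal component plot of roughly 500 highly variable genes. Evidence for sub-stages is limited to one clone, so boundaries will come from our own data.

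4. We will count broods by treatment and sub-stage, and make comparisons only within sub-stages holding replicates of both treatments. This is the main safeguard. Imbalance and exclusions will be reported, and no brood will be excluded if the markers show no split.

5. The phase score will be the first principal component of the two markers' variance-stabilized counts. If we add a postmolt collection, where a split is less likely, we will regress the score on stage and use its residuals.

6. Within each stage, genes will be selected by a likelihood-ratio test of `~ phase + treatment` against `~ phase`.

7. We will verify that scores overlap between treatments and examine fold changes before and after adjustment. Without overlap, no motif will be attributed to fish cue. Cuticle and protease genes will be reviewed but retained, as many respond to both influences.

8. Motif enrichment will use the adjusted list, with all tested genes as background. Motifs found only with the unadjusted list will be flagged as possibly molt-related.

Adjustment also discards responses mediated by delayed molting. Such a delay remains unproven, so a secondary analysis will compare phase between treatments using all broods.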